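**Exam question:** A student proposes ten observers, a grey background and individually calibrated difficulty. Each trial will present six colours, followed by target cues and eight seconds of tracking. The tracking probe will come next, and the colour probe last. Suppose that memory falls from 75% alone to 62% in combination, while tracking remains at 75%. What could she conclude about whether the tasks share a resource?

**Model answer:** The tasks occupy unequal positions, with one opening and closing while the other is still pending. In such designs, where the errors land depends on allocation as well as capacity. Participants probably protect the job in front of them at the expense of the pending one, so an unharmed task may still be using a shared supply.

Colour memory is pending here, and tracking is in a position to be protected. Reading its steady score as independence would risk missing real mutual interference. The memory decline is also ambiguous, since answering the tracking probe could itself disturb the colours.

She could conclude only that this procedure harms memory. Nesting tracking within retention can push the cost onto memory and mask the tracking cost, although both tasks are calibrated and no response precedes the tracking report.

She should instead begin with colours and target cues together for about 1.2 seconds, end with both probes together, and only then indicate the one randomly selected judgement to make. With roughly 250 responses per task and load, she can estimate both costs for each observer. Losses in both would establish mutual interference, though without showing whether encoding or storage is the shared stage.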